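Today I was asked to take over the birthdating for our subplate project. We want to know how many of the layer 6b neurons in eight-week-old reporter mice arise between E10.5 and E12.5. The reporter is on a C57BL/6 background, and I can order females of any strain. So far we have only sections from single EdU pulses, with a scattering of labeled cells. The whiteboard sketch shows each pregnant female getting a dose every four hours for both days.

I can see why the sketch says four hours, since that leaves little time for an S phase to slip past. But my measurement comes two months after birth, so my first question is whether the pups will be delivered and nursed. Four-hour dosing is workable on the first of these days and can lose nearly all of them on the second. I have to settle survival before coverage.

First, I'll order ICR females, which are robust mothers, and bring the reporter in through the sire. Noon on the plug day will be E0.5.

Second, I'll split the period into two 24-hour windows in separate dams, using 15 mg/kg intraperitoneally per injection.

Third, the E10.5–E11.5 dams will get six injections four hours apart, totaling 90 mg/kg. I should expect to lose around 40% of their pups and breed accordingly.

Fourth, and most important, the E11.5–E12.5 dams will get only four injections, totaling 60 mg/kg, at noon, 18:00, midnight and 06:00.

Fifth, I'll follow pilot litters through nursing and log stillbirths and abandonment. The guidance rests on one strain and dose, and I have no firm survival figure for four injections. If losses are heavy, I'll drop injections and widen the gaps. I can't count on halving each dose, because the handling itself may be harmful.

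Sixth, I'll compare newborns with single-pulse controls. Labeled subplate density should be roughly sixfold higher for the early window and fivefold for the late one.

Finally, at eight weeks I'll count within the 50 µm band above the white matter and calculate coverage as cells positive for both EdU and NeuN divided by all NeuN-positive cells. I'll sample several rostrocaudal levels, because one region can mislead. Even if the windows add up to about 100%, I won't claim saturation, since progenitors pass label to their daughters and the cohorts can overlap.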